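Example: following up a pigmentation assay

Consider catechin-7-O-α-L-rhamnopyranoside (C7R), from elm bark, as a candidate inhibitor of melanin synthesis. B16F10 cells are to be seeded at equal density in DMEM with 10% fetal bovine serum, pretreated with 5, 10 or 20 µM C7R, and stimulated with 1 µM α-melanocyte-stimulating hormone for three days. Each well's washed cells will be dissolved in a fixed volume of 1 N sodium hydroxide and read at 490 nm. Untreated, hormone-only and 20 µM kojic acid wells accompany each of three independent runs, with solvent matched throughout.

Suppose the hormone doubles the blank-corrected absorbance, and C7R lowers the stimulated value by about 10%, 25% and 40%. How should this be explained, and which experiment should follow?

Let's put numbers on the board. If untreated wells are 1, the hormone takes us to 2, and C7R brings us to about 1.8, 1.5 and 1.2. The top dose therefore removes about 80% of the hormone-induced increase.

We are reading melanin per well, so could we simply have fewer cells? We would need about 40% fewer at 20 µM to explain the whole effect. Catechols can oxidise in medium and generate peroxide, but this is a low dose of a polar catechin glycoside in 10% serum. Simple catechins are generally tolerated at such concentrations, so a loss that large is unlikely. A small growth effect could alter the percentages without changing the interpretation, and we can count cells in the next experiment.

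Could the compound interfere at 490 nm, or could pigment have escaped into the medium? Washing removes most free compound, and its coloured oxidation products would raise the reading. B16F10 cells do release melanin, but C7R would have to divert a large extra share outward, and we have no particular reason to expect that.

Our likeliest explanation is dose-dependent inhibition of hormone-stimulated melanin synthesis. The hormone acts through cAMP and MITF to raise tyrosinase, so C7R could inhibit the enzyme or reduce how much is made. Its catechol ring makes a direct interaction plausible.

Next we should measure tyrosinase activity by L-DOPA oxidation in two arms. We add C7R directly to lysate from hormone-stimulated cells, with kojic acid at an effective dose and enzyme-free blanks, and we separately assay equal protein from C7R-treated cells, with parallel viable counts. Inhibition on direct addition would point to the enzyme itself. Lower activity only after treating cells would point to expression or turnover, which we would follow with tyrosinase and MITF immunoblots.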